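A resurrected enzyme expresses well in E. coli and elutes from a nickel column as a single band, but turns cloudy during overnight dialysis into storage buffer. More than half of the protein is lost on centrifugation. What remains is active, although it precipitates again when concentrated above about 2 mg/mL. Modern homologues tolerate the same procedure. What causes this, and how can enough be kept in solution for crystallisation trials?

My best bet is that the storage buffer has too little salt or is too close to the ancestor's isoelectric point. Reconstruction can shift surface charge considerably, so a buffer that suits modern homologues may not suit this protein. Calculate the pI with the tag included, move at least one pH unit away, and try 20 mM buffer, 300 mM NaCl and 5% glycerol.

Next comes leached nickel, which can bridge His tags as the imidazole disappears. Add 2 mM EDTA after elution, unless the enzyme needs a metal, and cleave the tag. Cysteine oxidation or cofactor loss is also possible, so try 0.5 mM TCEP and restore any cofactor.

To distinguish these, dialyse small aliquots with one change each, spin, and measure the soluble protein. Cloudiness that clears with salt suggests electrostatics, while clearing with EDTA implicates nickel.

For the next preparation, replace dialysis with same-day gel filtration into the best buffer. Concentrate in short spins, mixing between them, ideally with a ligand present. Adding 50 mM each of arginine and glutamate often helps. You may not need 10 mg/mL, since poorly soluble proteins can crystallise at 2 to 4.

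If nothing works, look on a structural model for exposed hydrophobic residues with weak posterior support and substitute plausible polar alternatives, then recheck activity.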